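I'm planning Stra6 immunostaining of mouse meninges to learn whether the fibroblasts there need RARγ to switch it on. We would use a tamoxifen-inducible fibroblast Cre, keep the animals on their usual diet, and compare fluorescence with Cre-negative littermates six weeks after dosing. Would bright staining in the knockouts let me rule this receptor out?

No. In accumbens shell vessels, considerable Stra6 staining survives endothelial RARγ deletion on chow, yet early induction largely needs the receptor. That is reason to be wary of the same inference in fibroblasts.

For those vessels, the solution is to withhold vitamin A, delete, then refeed. However, withholding it does not lower Stra6 in meningeal fibroblasts, so you would have no low baseline to induce from.

Keep your usual diet, verify deletion in the stained cells by in situ hybridisation for the deleted exon, and report how much Stra6 remains six weeks after receptor loss.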